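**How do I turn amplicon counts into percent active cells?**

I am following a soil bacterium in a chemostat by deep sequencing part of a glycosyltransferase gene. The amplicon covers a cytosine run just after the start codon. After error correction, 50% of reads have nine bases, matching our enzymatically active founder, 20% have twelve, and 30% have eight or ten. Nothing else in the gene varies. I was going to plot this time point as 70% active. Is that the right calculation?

**Best answer:** Plot a predicted range of 50% to 70%, with the twelve-base reads marked unresolved. That allele keeps the frame but adds an amino acid, which can be enough to disable an enzyme. Evidence for this is limited to one transferase, and deeper sequencing cannot tell you how yours behaves. Pick several independent twelve-base clones and assay the sugar modification beside the founder and a frameshifted clone, confirming run length and acceptor presence in each culture. Count those reads as active if product consistently appears, and inactive if it is consistently undetectable.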